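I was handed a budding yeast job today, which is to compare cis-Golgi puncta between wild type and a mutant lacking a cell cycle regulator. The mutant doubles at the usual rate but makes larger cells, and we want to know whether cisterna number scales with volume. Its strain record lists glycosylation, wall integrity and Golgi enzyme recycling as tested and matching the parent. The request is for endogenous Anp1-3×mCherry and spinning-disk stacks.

Before I order primers, I should ask whether Anp1 will report fairly in both strains. It is a mannosyltransferase subunit, so it can cause trouble when a mutant already struggles with glycosylation, wall building or Golgi trafficking. A bulky tag may then be more than the cell can bear, and poor retrograde transport can drain the enzyme from cisternae that are still there. In that situation I would want a marker outside the affected pathway.

The doubling time alone would not reassure me, but the strain record does. Glycosylation, the wall and recycling have all been tested and are intact. There is no weakened pathway for the tag to aggravate and no retention defect to dim the puncta. Anp1 is a reasonable choice, and its cis location is already established.

I will tag ANP1 in both strains as requested, verify the integrations, and collect stacks through whole cells with identical settings. Then I will count puncta, measure each cell's volume, and plot one against the other.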